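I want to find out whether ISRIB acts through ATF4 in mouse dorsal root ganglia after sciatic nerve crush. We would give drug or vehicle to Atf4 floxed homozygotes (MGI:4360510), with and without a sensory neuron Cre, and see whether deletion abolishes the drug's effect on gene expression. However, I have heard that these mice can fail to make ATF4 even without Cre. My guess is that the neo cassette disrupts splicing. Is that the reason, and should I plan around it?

Yes, plan around it. In one colony at least, Cre-negative homozygotes induce no detectable ATF4 in injured ganglia. The cassette alters the intron 1 splice donor, which is the probable cause, though it could have other effects. With both groups deficient, ISRIB could act alike in each and look ATF4-independent.

Blot ganglia from about three Cre-negative homozygotes and three wild-type littermates, uninjured and 24 hours after crush. Require raised p-c-Jun and a clear wild-type ATF4 band. If you confirm the loss, test ISRIB in wild types versus homozygotes, treating the latter as deficient throughout the body.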